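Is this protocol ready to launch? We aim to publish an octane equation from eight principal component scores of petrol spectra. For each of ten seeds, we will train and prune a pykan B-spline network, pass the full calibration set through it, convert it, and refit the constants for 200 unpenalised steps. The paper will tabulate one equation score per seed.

Your table assumes that each setting has one outcome, although the pipeline includes a search over functional forms. Searches can take different paths from almost indistinguishable starting points, making a single result just one draw.

Your search is the symbolic conversion, where rounding differences probably get amplified. Latent inputs tend to improve the copy, and your full pass and refit can help, but none guarantees repeatability. The table could promise scores that readers cannot regain.

Add repeats first, because an identical rerun can deliver a useless equation even when the network's R² agrees to six decimals. Take your worst seed, your preferred seed and at least one more through about six runs each, in the same and separate processes. Check that the networks match, and keep every equation. Score each on validation data against measured octane and against its network, provisionally failing any whose R² against the network falls below 0.5. Then tabulate failures and within-seed ranges beside the between-seed results.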